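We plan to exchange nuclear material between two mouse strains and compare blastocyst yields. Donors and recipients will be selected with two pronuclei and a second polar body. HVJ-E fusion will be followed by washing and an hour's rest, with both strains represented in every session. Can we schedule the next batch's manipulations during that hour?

Variation between days would ordinarily be the first concern, but each session includes both strains. More interesting is the pause after manipulation, since cells can react to handling and change state while they wait. Spindle transfer can activate unfertilized oocytes, probably through calcium entry, so that meiosis restarts before sperm injection. Reports are mixed, and anyone transferring spindles should compare the usual order with injecting first and exchanging immediately.

For that loss to occur, however, an egg must still be arrested and awaiting sperm. Two pronuclei and a second polar body show that these cells are fertilized and have finished meiosis. There is no arrest left to release and no injection to bring forward. Let each washed batch rest, and use the hour for the next.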